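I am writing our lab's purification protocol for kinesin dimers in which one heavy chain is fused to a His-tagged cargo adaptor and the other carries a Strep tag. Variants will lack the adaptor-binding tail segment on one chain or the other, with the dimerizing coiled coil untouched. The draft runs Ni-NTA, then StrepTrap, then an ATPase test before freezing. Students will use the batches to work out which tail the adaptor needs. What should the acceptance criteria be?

Make the main criterion that the complex is still whole after a mock assay. Two tags certify it only at capture. In the tethered MglA–MglB complex, deleting the fused subunit's partner-binding region causes partial breakup despite an untouched dimer interface, and one activity still looks almost normal. I can't say that kinesin will follow suit, but your draft could pass such a batch.

Write in these steps for the wild type, both single deletions and the double deletion.

1. Elute the 5 ml StrepTrap with two 5 ml portions of 2.5 mM desthiobiotin. Flag variants whose second portion shows more Strep-tagged chain on a gel than the wild type's.
2. Leave an aliquot in assay buffer at working concentration and temperature for the assay's length.
3. Gel-filter it and determine each peak's mass by light scattering or its chain ratio on a gel.
4. Compare ATPase and motility with the full-length fusion, including unfused controls.

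Issue only batches that remain intact for assigning tail roles, and label the others as mixtures.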